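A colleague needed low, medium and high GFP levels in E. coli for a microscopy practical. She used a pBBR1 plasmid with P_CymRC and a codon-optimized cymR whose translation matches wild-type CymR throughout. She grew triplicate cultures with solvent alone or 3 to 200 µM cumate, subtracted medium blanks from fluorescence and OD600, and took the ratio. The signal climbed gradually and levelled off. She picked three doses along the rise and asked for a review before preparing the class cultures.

Her choice of doses can stand. The thing to check in a P_CymRC plasmid is which repressor comes with it, because this promoter is commonly paired with CymR^AM. That protein carries S110G and A171V, which increase basal expression and narrow the useful dose range on pBBR1, even in E. coli. When those properties matter, the remedy is to revert both residues while retaining the promoter and codon-optimized gene.

Her gene already encodes the wild-type protein, so it has serine at 110 and alanine at 171. Codon optimization has not altered those residues. There is nothing to revert and no reason to rebuild the plasmid.

The measurement is also appropriate. She corrected both readings for the blank before dividing, included a solvent control, and carried the series to a plateau. Doses on the rising part of that curve are the right ones for producing distinguishable brightness levels.

She should prepare the class cultures at her three concentrations, using the same medium and induction time, and include a solvent-only culture for comparison.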